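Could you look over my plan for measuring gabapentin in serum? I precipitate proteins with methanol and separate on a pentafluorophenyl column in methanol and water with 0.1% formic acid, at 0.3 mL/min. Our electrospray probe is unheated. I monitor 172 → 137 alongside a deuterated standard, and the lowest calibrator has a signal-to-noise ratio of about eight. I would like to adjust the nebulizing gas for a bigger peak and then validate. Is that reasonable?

Yes, keep the protonated precursor and tune on it. That approach can mislead when a small amine enters an unheated probe in acetonitrile-rich eluent. There, extra nebulizing gas or LC flow can move the signal into an acetonitrile adduct 41 units higher. Your extraction and mobile phase both use methanol, so there is no acetonitrile to form it.

1. Inject a low serum calibrator through the column at your working flow.
2. Step the nebulizing gas across its permitted range, making replicate injections at each setting.
3. Choose the setting that gives the best reproducible signal-to-noise ratio for 172 → 137, since a taller peak is no help if the baseline noise grows equally.
4. Adjust drying gas, desolvation temperature and collision energy in the same way, then lock the settings.
5. Calibrate on area ratios to the deuterated standard, and assess matrix effects in several serum lots.

Finish with replicate spikes at the lowest concentration you intend to report. Accept that limit if accuracy is within ±20% and the CV does not exceed 20%.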